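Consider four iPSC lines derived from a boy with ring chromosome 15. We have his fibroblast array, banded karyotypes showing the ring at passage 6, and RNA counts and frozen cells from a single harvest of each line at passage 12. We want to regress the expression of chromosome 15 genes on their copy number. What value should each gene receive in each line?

A bulk extract averages over cells with different histories. Whenever a ring replicates, sister chromatid exchange can produce dicentric or interlocked rings, which may break or be lost. Descendants can therefore carry different segments even though the donor's fibroblasts were stable. Banding sees only dividing cells and reveals little of a ring's content. Neither existing record supplies our value, so we must measure each line's passage 12 DNA.

1. Run a copy-number array with SNP probes on the frozen cells, and compare its segments with the donor profile.

2. Suppose a fraction f of cells has lost a segment from the ring. Those cells have one copy and the rest have two, so the mean is C = f + 2(1 − f) = 2 − f.

3. Against a diploid reference, the ideal log2 ratio is L = log2(C/2). Hence C = 2 × 2^L and, for a simple loss, f = 2 − C. A hypothetical L of −0.42 gives about 1.5 copies, meaning loss in half the cells.

4. Real signals are noisy and compressed, so calibrate against regions of known copy number. Assign one or two only where C fits within noise. Otherwise use C continuously or omit the segment, and mark gains separately.

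5. Cells that lose the ring and duplicate the normal homologue have two copies even at the formerly deleted ends. Recognize this isodisomy by chromosome-wide loss of heterozygosity. Inspect other chromosomes as well, especially for trisomy 12 or 17.

6. Compare with metaphase counts. Marker chromosomes suggest fragmentation, although their absence does not exclude it. In a conflict, use the array, because it sampled the population that supplied the RNA.

This derivation cannot predict f. Some rings last for dozens of passages, and the evidence supports no general failure rate. Confirming the boy's breakpoints in one line therefore validates them for that harvest alone.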